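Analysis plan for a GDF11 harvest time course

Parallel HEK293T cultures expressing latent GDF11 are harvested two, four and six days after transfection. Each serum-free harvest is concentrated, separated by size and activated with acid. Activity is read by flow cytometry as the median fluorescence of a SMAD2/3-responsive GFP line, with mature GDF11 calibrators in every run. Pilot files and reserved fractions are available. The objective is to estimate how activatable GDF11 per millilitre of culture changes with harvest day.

These fluorescence values arise from everything in a fraction that signals through SMAD2/3. Producer cells release their own proteins along with GDF11, some elute with it, and acid may activate them. Such material could accumulate over time and mimic rising yield, while remaining silent untreated and diluting smoothly. Evidence about its identity is thin, with latent TGFβ one candidate, so we will measure background at every harvest.

The primary endpoint will be activity inhibited by GASP1, a selective antagonist of GDF11 and GDF8.

1. Each harvest day will have its own empty-vector culture, processed with the same starting volume, concentration factor and fraction boundaries.

2. Samples, mocks and buffer will spend one hour at pH 2.5 before neutralization. Untreated aliquots will be retained.

3. All will be titrated within the non-saturating range, both alone and with 100 nM GASP1. A run will count only if GASP1 returns a comparable GDF11 calibrator to baseline.

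4. Because calibration is nonlinear, each median will first be converted to GDF11 equivalents. We will then compute A = (U − B) × D, where U is the unblocked value, B is the value with GASP1, and D is the dilution factor. Multiplying A by pool volume and dividing by starting medium volume gives activity per millilitre of culture.

5. Additivity will be checked through agreement across dilutions and recovery of calibrator added to activated mock.

6. B should be close to the same day's activated mock at equal dilution. A responsive mock with inactive buffer will implicate material from the medium, whereas responsive buffer will suggest a treatment artifact. Harvests consisting mainly of background will be purified further before analysis.

7. For confirmation, unacidified fractions will be applied to reporter cells transfected one day earlier with the activating protease TLL2, alongside mock, GASP1 and no-TLL2 conditions. We will not require numerical agreement, since activation efficiencies may differ.

We will plot GASP1-sensitive mature GDF11 equivalents against harvest day, with background shown separately. These values describe activity and will not be interpreted as mass freed from the prodomain.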